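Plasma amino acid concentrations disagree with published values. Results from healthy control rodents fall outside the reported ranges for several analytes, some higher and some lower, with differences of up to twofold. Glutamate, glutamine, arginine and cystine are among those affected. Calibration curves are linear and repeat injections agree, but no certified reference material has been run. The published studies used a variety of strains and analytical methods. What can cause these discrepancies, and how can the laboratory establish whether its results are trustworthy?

The likeliest explanation is a mix of sample handling and poorly comparable published ranges, although calibration bias remains possible. Linearity and repeatability do not establish accuracy.

Those four analytes are particularly sensitive to handling. Arginase converts arginine to ornithine, glutamine degrades to glutamate and pyroglutamate, blood cells release glutamate, and cystine is lost to protein binding unless plasma is deproteinized promptly. High glutamate and ornithine with low values for the other three therefore implicate processing or storage. In mice, whole blood can lose much of its arginine within a couple of hours even on ice. How often is uncertain, so check individual samples for very low arginine with high ornithine. Strain, sex, diet, fasting, anesthesia and bleeding site also shift concentrations, so compare only with closely matched studies.

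First, run a reference plasma such as NIST SRM 1950 alongside an independently sourced standard, checking which analytes have assigned values. Prepare glutamine fresh. Spike pooled study plasma before extraction, aiming for roughly 85 to 115% recovery. A wrong result for the standard suggests calibration error, while poor recovery suggests extraction losses or matrix effects, best addressed with isotopically labeled internal standards.

Next, split fresh blood between the usual routine, including its longest wait, and immediate cold centrifugation, prompt deproteinization and storage at −80 °C. Any difference identifies a handling problem.

If both checks pass, trust the results and establish in-house ranges. If doubt remains, send matched aliquots to a laboratory using an independent method.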